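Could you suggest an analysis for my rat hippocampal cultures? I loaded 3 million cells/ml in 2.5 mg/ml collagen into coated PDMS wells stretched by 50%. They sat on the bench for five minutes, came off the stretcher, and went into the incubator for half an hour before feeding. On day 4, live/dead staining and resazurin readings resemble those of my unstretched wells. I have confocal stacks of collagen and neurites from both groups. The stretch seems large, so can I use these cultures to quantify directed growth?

Yes, keep these cultures and carry out an ordinary orientation analysis.

A stretch that large is a danger when the mould is released after the collagen has set. Fibrils then buckle, and most neurons can die within three days despite looking viable at first. Your wells came off the stretcher at five minutes, before warming, when collagen is normally still partly liquid. With that timing, neurons tolerate 50%, and your day 4 readings are late enough to trust. There is no reason to recast.

1. Define the intended direction in every stack as perpendicular to the stretch axis. Use the corresponding edge of the well for the unstretched gels.

2. Select planes near the bottom, middle and top of each gel, at matching depths in both groups. Hide the group labels while you choose fields.

3. Extract fibril orientations from the collagen channel, keeping the software settings constant.

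4. Trace the neurites in their own channel and divide them into segments of equal length, so that a curving process is represented along its whole course.

5. Record the angle θ between each fibril or segment and the intended direction. Average cos(2θ) separately for fibrils and neurites. Zero means no net alignment, one means perfect alignment, and a negative value means a preference for the crosswise direction.

6. Plot the scores against depth to see whether the orientation extends through the gel. Then calculate one fibril score and one neurite score per gel.

7. Compare stretched with unstretched gels, treating gels as the replicates and noting which dissection supplied each. Report the day 4 survival measurements alongside the scores.

If both scores exceed those of the controls throughout the depth, you can report aligned collagen with neurites growing in the same direction. Include the hold time and room temperature in your methods, and continue casting as you do now.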